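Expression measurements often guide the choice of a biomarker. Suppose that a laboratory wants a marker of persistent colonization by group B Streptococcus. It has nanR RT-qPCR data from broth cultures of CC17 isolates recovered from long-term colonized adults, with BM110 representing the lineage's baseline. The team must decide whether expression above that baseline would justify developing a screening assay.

Higher expression is expected regardless of persistence. Roughly 91% of CC17 isolates possess SagCOH1II, a restriction-modification system that hinders transformation and elevates nanR through upstream methylation. BM110 lacks it and resembles a deletion mutant. What makes a strain convenient can thus make it an outlier within a clonal lineage.

Before developing the assay, add isolates from briefly colonized adults. Screen all isolates for intact system genes, and confirm activity by methylation-sensitive digestion. Compare persistent with transient isolates of the same system status, counting each isolate once. Pursue the marker only if a difference remains.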